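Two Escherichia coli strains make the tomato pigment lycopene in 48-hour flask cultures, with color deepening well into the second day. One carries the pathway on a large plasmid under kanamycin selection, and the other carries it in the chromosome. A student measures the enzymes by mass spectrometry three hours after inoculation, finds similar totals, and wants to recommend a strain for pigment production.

The samples came from young cultures, although pigment keeps accumulating much later.

Question 1. Do the totals establish a tie?

They establish only an early one. Expression can diverge afterward, and plasmid expression can weaken despite kanamycin.

Question 2. Which single harvest would be more informative?

Take triplicates as each strain enters stationary phase, before density decreases, under matched conditions. Differences emerging then may distinguish the producers.

Question 3. How should the recommendation be checked?

Measure final lycopene titers and let them decide, because this timing rests on limited evidence from other bacteria.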